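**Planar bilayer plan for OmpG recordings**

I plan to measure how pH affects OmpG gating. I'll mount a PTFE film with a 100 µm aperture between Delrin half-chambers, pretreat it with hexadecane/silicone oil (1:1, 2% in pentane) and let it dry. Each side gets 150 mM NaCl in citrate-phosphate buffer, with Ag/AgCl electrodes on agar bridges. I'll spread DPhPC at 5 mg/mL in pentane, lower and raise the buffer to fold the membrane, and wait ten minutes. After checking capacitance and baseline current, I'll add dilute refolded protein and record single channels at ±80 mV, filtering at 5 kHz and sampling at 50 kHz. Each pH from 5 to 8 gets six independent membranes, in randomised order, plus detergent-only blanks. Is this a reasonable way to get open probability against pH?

Open probability is a fraction of time, so we should ask whether anything besides protonation changes either the gating or our ability to score it. Take signal size first. In 150 mM salt, OmpG should pass very roughly 10 to 20 pA at 80 mV. That is smaller than in molar salt, but it should stand clear of the noise from a 100 µm bilayer at 5 kHz. Sampling at 50 kHz is ample. We will miss the briefest flickers, perhaps unequally across pH, but these matter much more for rate constants than for total time spent open.

Next comes the buffer. Citrate and phosphate change charge with pH, so ionic strength will not be perfectly constant. At ordinary recording concentrations, NaCl remains the main electrolyte, and the resulting screening change should be modest beside OmpG's strong pH response. Any conductance shift largely drops out because each trace supplies its own open and closed levels. Symmetrical solutions and agar bridges keep electrode offsets small.

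Could the membrane itself vary? DPhPC is zwitterionic throughout this range and has no troublesome phase transition near room temperature. The hexadecane and silicone oil support the bilayer at the aperture rim, and the same treatment is used at every pH. Pentane evaporates quickly, while the wait, capacitance check and baseline recording should expose thick or leaky films. The detergent blanks cover disturbances introduced with the protein.

Finally, OmpG can insert in either direction, and its gating depends on voltage polarity. Recording each channel at both polarities captures that asymmetry, so the information needed to recognise orientation is already there. The voltage is also moderate enough that voltage-driven closure should not overwhelm the pH effect.

None of these risks looks large enough to justify altering the design, so I would go ahead as planned. I am reasonably confident that we will obtain a sound curve of open probability against pH for this lipid, salt and voltage, with closure increasing towards the acidic end.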